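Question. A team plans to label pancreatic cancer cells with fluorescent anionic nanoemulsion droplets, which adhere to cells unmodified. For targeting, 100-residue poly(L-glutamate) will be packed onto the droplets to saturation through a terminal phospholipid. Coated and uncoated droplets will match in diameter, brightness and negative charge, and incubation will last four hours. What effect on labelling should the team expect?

Model answer. Extra electrostatic repulsion is the familiar concern, but the two preparations carry matching charge.

More relevant is the crowding of end-tethered chains onto an interface that binds by itself. Such chains probably push one another upright, forming a solvated layer that limits access to whatever lies beneath.

The droplet's own adhesive surface could thus be buried by its intended targeting agent, leaving cells dimmer and wrongly suggesting that they cannot bind poly(L-glutamate). With liposomes in one ovarian cancer line, this graft lowers association about tenfold, while adsorption over poly(L-arginine) raises it about tenfold. For droplets and pancreatic cells, a decrease is only a suspicion, particularly as another graft, hyaluronan, can raise liposome uptake in CD44-rich liver cancer cells.

The team should allow that attachment can reverse a polymer's effect, and measure this coating against bare droplets in the pancreatic cells. They should test bare droplets at the usual dose and grafted ones at 1, 3, 10 and 20 times that dose, subtract autofluorescence, and compare signal per dose below saturation. If grafting loses, they should label with bare droplets or put an adsorbed coating through the same test.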